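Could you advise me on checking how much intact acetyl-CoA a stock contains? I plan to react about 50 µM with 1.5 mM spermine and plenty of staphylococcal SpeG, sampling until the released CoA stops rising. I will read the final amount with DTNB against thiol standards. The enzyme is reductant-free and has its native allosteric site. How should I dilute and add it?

Whenever a substrate also regulates its enzyme, prior exposure to it can affect how fast the reaction goes. SpeG diluted without polyamine can be far slower, probably because polyamine helps organise its active form. For kinetics, I would have you keep spermine in every dilution, pre-incubate, and add acetyl-CoA last.

To mislead you, however, that effect needs a result calculated from a rate, and yours comes from a plateau. Your enzyme may well start sluggishly, but with spermine in thirtyfold excess, each acetyl-CoA still ends up releasing one CoA. Only your waiting time can change.

Dilute SpeG in ordinary assay buffer and add it last. Follow the reaction to completion as planned, subtract an enzyme-free blank for the CoA already present, and multiply by your dilution factor.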